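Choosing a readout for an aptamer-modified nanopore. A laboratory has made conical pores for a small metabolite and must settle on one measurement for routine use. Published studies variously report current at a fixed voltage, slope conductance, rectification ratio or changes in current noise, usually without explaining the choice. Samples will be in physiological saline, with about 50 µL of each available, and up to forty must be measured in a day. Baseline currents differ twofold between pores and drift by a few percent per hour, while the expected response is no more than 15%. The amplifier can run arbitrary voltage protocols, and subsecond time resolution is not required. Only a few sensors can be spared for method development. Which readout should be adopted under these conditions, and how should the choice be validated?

Adopt the rectification ratio, taken as the low-current branch divided by the high-current branch and expressed as a change from each pore's own blank. Expect the signal on the low-current branch, normally positive inside relative to the bath, where aptamer expansion raises the current and contraction lowers it. Switching is thought to change both the layer's charge density and its ion permeability, effects that add there but tend to cancel on the high-current branch.

The ratio therefore keeps the signal and cancels drift that scales both polarities equally, while normalisation reduces differences between pores. Fixed-voltage current and slope conductance retain that drift, and noise is too sensitive to interference for routine use.

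Start with alternating steps of +0.5 and −0.5 V, holding each for a few seconds until settled, and average five cycles. Keep samples covered and bracket them with blanks.

Validate on three sensors and one scrambled control:

1. Record blanks for two hours, including solution exchanges. Add ±50 mV steps so that all four readouts come from the same recordings.
2. Measure five concentrations in the sample matrix, in random order with washes, plus the closest interfering metabolite. Use full sweeps to confirm that your pores rectify and which branch responds, since geometry and salt can shift the balance.
3. Compare readouts by response divided by blank standard deviation. Quantification needs about ten, so a 15% response requires blank variation of 1.5% or less.
4. Run a mock day of forty samples with blinded spikes and a check standard every eight, requiring recovery within 80 to 120%.

If the ratio barely responds or adds more noise than it removes, use current at the more sensitive voltage, normally on the low-current branch, normalised to the bracketing blanks.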